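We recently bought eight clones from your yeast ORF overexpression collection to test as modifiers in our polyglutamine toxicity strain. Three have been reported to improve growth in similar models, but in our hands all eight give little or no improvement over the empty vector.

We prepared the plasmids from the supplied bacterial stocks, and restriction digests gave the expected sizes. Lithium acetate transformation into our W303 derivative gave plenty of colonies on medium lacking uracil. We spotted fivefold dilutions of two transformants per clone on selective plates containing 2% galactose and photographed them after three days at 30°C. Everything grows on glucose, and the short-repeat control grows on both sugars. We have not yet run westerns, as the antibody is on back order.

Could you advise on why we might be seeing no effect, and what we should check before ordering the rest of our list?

The likeliest explanation is that the assay is too harsh to reveal partial rescue. Modifiers often depend on repeat length, flanking sequence and expression level, so published hits may not transfer between models. If your vector control barely grows, pregrow in selective 2% raffinose, spot onto 0.05%, 0.2% and 2% galactose with 2% raffinose, and photograph on days two to five. Less galactose also means less modifier, so a lower-copy polyQ strain may work better. If the vector instead grows nearly as well as the short-repeat control, there is too little toxicity to rescue. Return to an early stock and check for Rnq1-GFP foci, since most huntingtin models need the [RNQ+] prion.

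Timing can also hide rescue. If both genes are galactose-inducible, polyQ can aggregate before the modifier acts, leaving only scattered colonies. Grow part of each culture, including vector, overnight in selective 2% galactose, then equalise densities and spot. Confirm any hits by retransforming and checking polyQ expression, since preinduction can enrich escapers.

The next possibility is that the proteins are poorly expressed or inactive. Check your vector map for a C-terminal tag, which can disable some proteins, including prenylated chaperones such as Ydj1. Recloning with the native stop codon fixes that. If the tag includes protein A, you need not wait for your antibody, as peroxidase-conjugated rabbit IgG will detect it in lysates made after four to six hours of induction. Sequence the three reported clones too, since digests cannot confirm an intact ORF.

Overexpression can also slow growth enough to cancel a benefit. Put each clone into the short-repeat strain, and move any that inhibit it to a centromeric vector or weaker promoter.

The quickest way to separate these is to run the galactose series, with and without preinduction, with those three clones in both strains, alongside an untagged suppressor such as SIS1, ideally the exact plasmid from a published study. If only that control rescues, suspect our constructs' expression, tag or dosage. If it also fails, suspect the strain or conditions and request the published strain.

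I would hold the remaining order until a positive control works. If only untagged versions rescue, choose that format for the rest of your list.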